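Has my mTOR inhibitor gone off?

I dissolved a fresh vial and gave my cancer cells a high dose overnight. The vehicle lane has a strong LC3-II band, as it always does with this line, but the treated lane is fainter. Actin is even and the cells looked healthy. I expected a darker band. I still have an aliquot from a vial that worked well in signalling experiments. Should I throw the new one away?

Keep it for now. Your strong baseline may mean high autophagic flux, and in such cells working drug can make lysosomes consume LC3-II faster than it is replaced. This is documented only narrowly, so let your good aliquot show which direction to expect at your dose and time. Run vehicle and both vials with and without chloroquine, watching viability. If both vials weaken the band similarly, chloroquine prevents that weakening, and phospho-S6 vanishes in the drug-only lanes, yours is active. If the band still fades despite effective blockade, suspect reduced formation or cell loss.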